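One or two ångströms is how rough a sugar-coated boundary between oil and water can appear by neutron scattering. That is suspiciously smooth. The standard model allows one blurred step, while the bulky sugar groups probably form an extra layer. So roughness comes out low, area comes out high, and the curve can look fine.

Now take a dye that reports cell voltage. You calibrate it against voltages calculated from borrowed ion permeabilities. If those squeeze the voltage scale, the dye seems more responsive than it is, and every later response is underestimated. In each case we nailed down something we didn't know, and something else moved.

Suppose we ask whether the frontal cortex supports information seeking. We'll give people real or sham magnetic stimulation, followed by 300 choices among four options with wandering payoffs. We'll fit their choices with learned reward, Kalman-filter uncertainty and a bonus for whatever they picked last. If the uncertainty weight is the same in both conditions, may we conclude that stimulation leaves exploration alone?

What did we nail down? The duration of habit. People also repeat what they picked several turns ago, and that is our sugar layer. The uncertainty weight is our roughness, or our dye sensitivity. It comes out low, because going back to recent options looks like shunning unknown ones. We don't know what stimulation does to habit, but if it weakens habit and exploration together, we could dismiss a region that matters.

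For the dye, a simpler equation helps. We need a richer one, since the last choice may not be control enough. Give every option a running trace, starting at zero. Each turn, shrink all traces by a fitted fraction, and add that fraction to the chosen one. Let stimulation change both the fraction and the trace's weight. Also try replacing Kalman uncertainty with how many different options have been tried since this one, from zero to three, which can fit just as well or better. Cross-validate the alternatives, and only then interpret the exploration shift.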